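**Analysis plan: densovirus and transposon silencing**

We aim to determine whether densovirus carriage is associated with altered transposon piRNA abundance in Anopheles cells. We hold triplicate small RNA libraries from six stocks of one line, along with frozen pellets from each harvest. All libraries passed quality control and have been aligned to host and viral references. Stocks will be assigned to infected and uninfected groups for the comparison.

Viral siRNAs and piRNAs arise when host pathways process viral RNA. An infected stock may produce essentially none, even when a sister stock produces many, so grouping by read counts could put infected cells among the controls.

We will therefore assign groups by PCR on DNA from every pellet, using two densoviral amplicons, a host gene, and positive and no-template controls. Confirmed positives count as infected regardless of reads. Only controlled negatives enter the comparison group. Untested or discordant stocks remain undetermined and are excluded. If none tests negative, the comparison cannot proceed.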